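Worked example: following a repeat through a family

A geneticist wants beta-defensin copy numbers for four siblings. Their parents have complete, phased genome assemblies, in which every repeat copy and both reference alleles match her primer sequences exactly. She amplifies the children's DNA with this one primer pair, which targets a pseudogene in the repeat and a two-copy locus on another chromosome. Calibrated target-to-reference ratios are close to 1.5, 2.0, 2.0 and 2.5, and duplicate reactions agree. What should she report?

A ratio assay with one primer pair can read a whole copy too low when a variant beneath a primer prevents amplification. Agreement between duplicates would not expose that fault. Here, however, every copy the children could inherit has been sequenced in their parents and has intact primer sites. A new mutation within those few bases is very unlikely.

The ordinary calculation therefore applies. She multiplies each ratio by two, the number of reference copies, and reports three, four, four and five copies. No additional markers or warning about hidden copies are needed.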